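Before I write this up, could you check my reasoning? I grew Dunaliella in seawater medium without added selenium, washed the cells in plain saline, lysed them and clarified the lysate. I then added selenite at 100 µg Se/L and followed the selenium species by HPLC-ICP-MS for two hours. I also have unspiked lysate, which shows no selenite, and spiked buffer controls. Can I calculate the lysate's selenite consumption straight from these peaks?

Yes, you can. Saline washing falls short when intact cells have been grown in selenite, because some stays on their surfaces and passes for intracellular. That is when three centrifugal washes with 25 mM phosphate help. Your selenite went in after lysis, so the harvest had none to carry over, and your wash was fine. Convert the peak areas to concentrations, subtract each from the starting value, and correct for any loss in the buffer controls. Then take the initial slope and divide it by the lysate's protein concentration.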